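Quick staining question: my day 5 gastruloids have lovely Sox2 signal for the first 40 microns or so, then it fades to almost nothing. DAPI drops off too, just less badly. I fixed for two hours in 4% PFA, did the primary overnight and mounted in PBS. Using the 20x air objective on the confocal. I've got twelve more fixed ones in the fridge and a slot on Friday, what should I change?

Clear them before imaging. DAPI fading too suggests that much of the loss is optical: uncleared tissue in PBS scatters strongly, and an air objective adds aberration with depth. The steeper Sox2 loss suggests that antibody penetration also contributes, so I'd fix both. Your fixation is fine.

Permeabilise and block for two hours or more in PBS with 0.5% Triton X-100 and 10% serum. Give the primary 48 hours at 4°C with rocking, in block with 0.2% Triton, then the secondary overnight to 24 hours with DAPI. Wash at least three times for an hour after each antibody. That needs a Monday start, so if time is shorter, use 24 hours of primary at room temperature and keep the clearing. A far-red secondary helps at depth.

Clear overnight on Thursday in RapiClear or fructose-glycerol (60% glycerol with 2.5 M fructose). Carry over as little PBS as possible and mount in the same solution, close to a number 1.5 coverslip, with a spacer of roughly 0.3 to 0.5 mm. They become hard to see once cleared, so mark their positions, and use BSA-coated wide-bore tips to avoid losses.

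Use a 20x to 30x glycerol, silicone or multi-immersion objective if one is available with enough working distance. Water is next best, although clearing will help even with air. Increasing laser power with depth is fine for showing the pattern, but complicates intensity comparisons.

I'd stain eight and keep four in reserve. If you can recover an already stained gastruloid, clear it now as a test. If deep Sox2 returns, the problem was optical, whereas even DAPI with a persistent Sox2 rim points to penetration. Judge this at the elongated end, since Sox2 is normally regional by day 5. If the centre stays dark, cryosection the reserves and stain the sections to see whether the core is really negative.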